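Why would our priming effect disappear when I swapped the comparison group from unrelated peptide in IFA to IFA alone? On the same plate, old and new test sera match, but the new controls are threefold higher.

Most likely the unrelated peptide was lowering your controls, making the test peptide look beneficial. Matching test sera on one plate argue against assay drift.

1. An unrelated peptide can lower the boost response even without homology or detectable immunogenicity after priming alone, possibly by diverting it. Check final bleeds for IgG against it, and validate any scrambled or unrelated replacement against IFA alone.
2. The new controls may differ in cage, age or emulsion quality. Check individual titers and prebleeds for outliers or existing reactivity, and records for test-peptide carryover.

First run old and new control sera together, if you haven't. If the gap holds, compare test peptide, the original control, a second control peptide and buffer in one randomized cohort, all emulsified identically in IFA. If only the original control is low, the apparent priming came from that comparator. Claim enhancement only if the test peptide also beats IFA alone.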